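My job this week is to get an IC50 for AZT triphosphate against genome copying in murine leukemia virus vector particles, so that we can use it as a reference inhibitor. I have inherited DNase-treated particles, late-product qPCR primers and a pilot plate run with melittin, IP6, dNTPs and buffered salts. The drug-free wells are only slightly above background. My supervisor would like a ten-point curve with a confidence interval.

I cannot fit inhibition until the uninhibited reaction works, and this mix lacks ribonucleotides. Permeabilized MLV needs them at millimolar levels to make long DNA efficiently. More IP6 is tempting, but like GTP or UTP, it would give me stable cores without full synthesis.

I will add neutralized ATP to 6.7 mM, although CTP would also serve. My other final concentrations will be 25 mM Tris at pH 7.4, 75 mM NaCl, 3.3 mM MgCl₂, 40 µM IP6, 6.25 µg/mL melittin, 52 µM dATP, 60 µM dCTP, 46 µM dGTP and 80 µM dTTP. With the DNase inactivated, I will incubate for 10 hours at 37 °C, column-purify and run qPCR.

Since this requirement is established in only one buffer system, I will first compare wells with and without ATP. Once the signal is strong, I will titrate the drug, subtract the no-dNTP background, normalize to drug-free wells and fit a logistic curve. I will report the nucleotide concentrations beside the IC50 and its interval, because they can affect it.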